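**Scaling up fragment-dependent yeast**

To predict how many gene-edited cells a culture will keep, researchers follow the edited fraction across passages. After polyethylenimine delivery it can decline even for a harmless edit, probably because edited cells received more of the toxic reagent and divide less.

Counts of an integrated HIV reporter also fall in dividing T cells, probably because cells expressing it are overtaken while silent carriers remain. Both measurements drift as lightly burdened cells multiply.

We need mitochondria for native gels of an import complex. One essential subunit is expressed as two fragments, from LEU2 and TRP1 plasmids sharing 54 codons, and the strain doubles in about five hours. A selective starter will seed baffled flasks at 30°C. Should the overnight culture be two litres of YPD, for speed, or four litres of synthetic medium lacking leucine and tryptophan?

This expansion also gives unburdened cells time to pull ahead. The split takes the place of the toxic dose or active reporter, and relief probably comes from recombination across the shared codons. Restored subunit would make assembly look healthier than it is.

Choose the synthetic medium. Although both fragments seem compulsory, one night in rich medium can bring back the whole protein, while uninterrupted double selection can keep it undetectable.

1. Select both markers on every plate and in every flask, including the control's.
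2. Use 2% glucose and harvest in logarithmic phase.
3. Gain material by adding volume.
4. Check for both fragments on a denaturing immunoblot beside the control, and discard preparations with full-length subunit.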